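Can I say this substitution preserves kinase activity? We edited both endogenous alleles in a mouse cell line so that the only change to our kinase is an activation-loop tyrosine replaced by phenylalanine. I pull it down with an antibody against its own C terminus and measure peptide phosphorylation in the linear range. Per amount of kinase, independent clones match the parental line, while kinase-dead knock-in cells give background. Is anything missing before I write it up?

**Best answer:** You can go ahead. I would ask for more if you had used a fusion protein, because a loop mutant can be active with MBP and almost inactive with GST while wild type works with both. That is when a second tag and untagged protein are worth preparing.

Your kinase comes from its own locus and carries only the substitution, so no tag can be shaping the result. Report background-subtracted mutant activity relative to parental activity, show the variation between clones, and state that the substitution is tolerated in your immunoprecipitation assay.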